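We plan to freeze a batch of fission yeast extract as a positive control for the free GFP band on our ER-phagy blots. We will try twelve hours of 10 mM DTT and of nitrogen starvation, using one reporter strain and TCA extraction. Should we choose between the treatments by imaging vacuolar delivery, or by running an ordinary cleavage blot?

Best answer: This resembles comparisons in which a treatment alters the reporter's handling and so misrepresents the biology. Pheromone, for example, can boost yeast reporter protein regardless of promoter, which misleads you about regulation but not about how much protein you have.

Similarly, DTT can inhibit vacuolar proteolysis, so a blot may understate its ER-phagy enough to place it wrongly behind starvation. That matters when free GFP stands in for delivery. You want the band itself, and if DTT leaves the reporter uncut, its extract really is the poorer control.

Use the blot. Load equal amounts of both extracts, probe for GFP, and pick the treatment giving the stronger, cleaner free GFP band. Scale up that condition and freeze single-use aliquots.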